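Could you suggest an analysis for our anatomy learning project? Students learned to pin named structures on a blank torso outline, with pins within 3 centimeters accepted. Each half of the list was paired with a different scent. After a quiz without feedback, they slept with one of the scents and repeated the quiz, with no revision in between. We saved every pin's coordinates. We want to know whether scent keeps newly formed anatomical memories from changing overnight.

Most people would compare distances from the correct sites, adjusting for the first quiz. That discards direction and can hide stabilization. Generous marking leaves students with slightly misplaced memories, which the scent presumably reactivates.

Instead, measure the distance between each structure's two pins, excluding likely initial guesses and matching the sets on initial error. With sets pooled, confirm that this drift averages less than final error for most students, and otherwise use error. Then test students' uncued minus cued drift against zero. Positive values indicate stabilization. Report accuracy too, because an unmoved pin can still be wrong.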